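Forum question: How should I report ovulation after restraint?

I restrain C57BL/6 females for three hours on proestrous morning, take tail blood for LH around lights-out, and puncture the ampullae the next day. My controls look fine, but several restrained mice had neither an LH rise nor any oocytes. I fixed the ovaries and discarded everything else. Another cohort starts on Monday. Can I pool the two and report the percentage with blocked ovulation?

Best answer: You haven't measured blockade yet. Oocytes only pass through the ampulla, so a female that ovulated ahead of schedule can give you both negative results. Counting her as blocked inflates your percentage.

On Monday's cohort, take both oviducts intact, with ovary and a stub of uterus, 16 to 17 hours after the expected peak. Check that controls have cumulus masses in swollen ampullae. Whenever an ampulla is unswollen or yields nothing, open that oviduct from end to end with fine needles, in buffered saline under the dissecting scope. Write down how many oocytes you find, where they lie, and any damage.

Report three groups: ampullary oocytes (about on time), oocytes further down (apparently early), and both tubes fully searched and empty (none detected by collection). The early pattern is thinly documented and may be absent from a given cohort, so measure its frequency yourself.

Keep your first cohort separate. It shows disruption of normally timed ovulation, with early, delayed and blocked ovulation all possible. Section those fixed ovaries and look for fresh corpora lutea.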